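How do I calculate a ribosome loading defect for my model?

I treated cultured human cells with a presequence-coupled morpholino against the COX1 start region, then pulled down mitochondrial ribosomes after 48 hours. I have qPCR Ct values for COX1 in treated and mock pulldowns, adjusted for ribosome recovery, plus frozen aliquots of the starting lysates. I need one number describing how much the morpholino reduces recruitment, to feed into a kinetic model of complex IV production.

The usual calculation divides treated by mock pulldown signal, which assumes that the supply of COX1 mRNA stayed constant. In human cultures, this kind of blocker can shrink that supply rapidly and substantially despite having no cleavage activity. You would count missing RNA as failed recruitment.

Extract those lysates and calculate:

Relative loading = fold change in bound COX1 mRNA ÷ fold change in input COX1 mRNA.

If both fall equally, loading per transcript is unchanged. Give your model abundance and loading as separate quantities, and support them as follows.

1. Check that your oligo binds within roughly the first 40 nucleotides, and titrate from about 2 µM with an endosomal delivery reagent.
2. Verify silencing by labeling new mitochondrial proteins under emetine. Synthesis should drop within three hours, while total COX1 protein lags by days.
3. Repeat the pulldown within the first few hours, with matched input, while more transcript remains.
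4. Follow total RNA out to 72 hours. Use 2^(−ΔΔCt) with a nuclear reference and several untargeted mitochondrial messages. Selective depletion appears with both. Assess it by 48 hours, before the others begin to dip, and check mitochondrial DNA copy number.
5. Run a complementary morpholino about 200 nucleotides in, confirming that translation continues. It should preserve the RNA, and it controls for binding as a scrambled oligo cannot.
6. Measure synthesis and RNA after thiamphenicol, with and without your blocker. Loss with the drug but not the internal oligo suggests that abundance depends on translation, and combined treatment may increase the loss.

That explanation remains a proposal. For reasons still unknown, ribosome inhibitors reduce COX1 mRNA in some hands and increase it or do nothing in others, so a negative drug result does not make yours an artifact. Measure the correction in your own cells for every target. You cannot borrow it from another transcript, or from isolated mitochondria, where silencing causes no depletion.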